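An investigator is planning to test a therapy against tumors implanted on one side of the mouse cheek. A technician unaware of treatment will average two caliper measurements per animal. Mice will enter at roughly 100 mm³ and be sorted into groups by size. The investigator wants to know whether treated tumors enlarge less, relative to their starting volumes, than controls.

**1. What does the entry reading establish?**

It establishes little, because normal muscle can account for nearly all of it. Blinding and averaging cannot remove that tissue. Tumor-free mice may qualify, size groups may be meaningless, and relative growth will be understated.

**2. How should starting size be obtained and used?**

Take CT scans before assignment. Automatically align each head with its mirror image using bony landmarks, subtract the healthy side, then filter and sum the excess, correcting for warping. Admit mice above the imaging floor and randomize within volume blocks. Divide only scan by scan, with baselines well above repeat-scan error. Because the evidence is narrow, verify performance locally through overlays, repositioned rescans and blind measurements of tumor-free cheeks.

**3. What changes if only calipers are available?**

Assign all mice randomly on a prespecified day after implantation, and omit fold-change and exclusions based on small readings. Compare later absolute volumes or time to a large threshold, withholding treatment and past values from the technician. This design is reasoned but has not been tested.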